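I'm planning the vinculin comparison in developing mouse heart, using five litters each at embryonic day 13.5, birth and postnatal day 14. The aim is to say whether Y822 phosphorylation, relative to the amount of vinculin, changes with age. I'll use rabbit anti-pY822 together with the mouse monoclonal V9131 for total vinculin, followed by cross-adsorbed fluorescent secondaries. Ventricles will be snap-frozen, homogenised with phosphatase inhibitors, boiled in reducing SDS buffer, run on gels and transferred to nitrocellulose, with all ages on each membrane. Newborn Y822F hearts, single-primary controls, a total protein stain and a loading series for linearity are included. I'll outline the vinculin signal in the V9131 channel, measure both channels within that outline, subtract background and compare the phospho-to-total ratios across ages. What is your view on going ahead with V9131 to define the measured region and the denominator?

Heart muscle makes metavinculin as well as vinculin, so the single band familiar from most cultured cells may be a doublet in your ventricles. Metavinculin carries 68 extra residues in its tail and runs just above vinculin, and V9131 recognises both. The insert lies beyond Y822, so I would expect the phospho antibody to recognise either form when that site is phosphorylated.

This matters because metavinculin's share is likely to rise as the muscle matures. An outline drawn from V9131 could enclose almost pure vinculin at embryonic day 13.5 and a mixture at postnatal day 14. If metavinculin is less phosphorylated, your ratio would fall even though nothing had changed on vinculin itself. If it is more phosphorylated, it could hide a real decline. I am fairly confident that the mixture will shift, but much less sure that it will shift enough by two weeks to change your conclusion. Your controls would not flag this, since both forms are real targets and both lose the site in Y822F hearts.

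Using a mouse antibody on mouse tissue containing blood worries me less. The secondary can detect endogenous IgG, but reduction and boiling move its chains to about 50 and 25 kDa, well outside your region. The single-primary controls cover crossover between channels, and the loading series covers saturation as vinculin abundance changes. The Y822F hearts test whether the phospho signal depends on that residue, although they establish this directly only at birth.

I would go ahead with V9131 for both the outline and the denominator, with the measurement confined to the lower, vinculin band. Before running the full set, use a spare day 14 lysate to confirm that your gel separates the doublet, which a long run on about 6 percent acrylamide should do. Then keep the upper band out of both the outline and the background region at every age.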